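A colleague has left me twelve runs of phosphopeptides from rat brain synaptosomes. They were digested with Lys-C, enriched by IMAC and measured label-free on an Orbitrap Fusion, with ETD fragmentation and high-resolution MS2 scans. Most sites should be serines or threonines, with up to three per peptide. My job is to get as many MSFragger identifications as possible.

My first question is whether the fragments still carry phosphate. With HCD at around NCE 35 or higher, most would lose it, and I would get the most matches by replacing variable phosphorylation with labile mass offsets alone. These runs used ETD, though, which cleaves the backbone while largely preserving modifications. The phosphate-bearing fragments are therefore real evidence that I want scored.

I will run the conventional search with c and z ions, allowing up to three variable additions of 79.96633 on S, T and Y, then filter to 1% FDR and localize normally.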